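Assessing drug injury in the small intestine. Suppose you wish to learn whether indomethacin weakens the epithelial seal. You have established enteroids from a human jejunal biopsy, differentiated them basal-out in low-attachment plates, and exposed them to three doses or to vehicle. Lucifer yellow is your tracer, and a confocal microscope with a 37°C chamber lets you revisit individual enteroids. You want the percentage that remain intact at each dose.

It is tempting to count fluorescent lumens as failures. However, mature enteroids can transport this tracer inward, where sound junctions trap it. Injury then makes them dimmer. The appropriate measure is their ability to keep a load of dye.

Incubate with 100 µM tracer until brightness levels off, usually around half an hour. Revisit roughly 40 enteroids per dose over the next 90 minutes, keeping calcium in the medium. Divide each lumen's intensity by that of the nearby bath to obtain R, and express retention as R(t)/R(0). Finish with 30 minutes in enough EDTA to exceed the divalent cations.

An enteroid passes if it fills, stays bright and then fades toward bath level. Place the retention threshold between the vehicle and EDTA populations. Failure to fill is inconclusive, since a drug may also suppress transport. Repeating the measurement in dye-free medium after loading helps reveal smaller leaks.

The pump is thought to be BCRP, although evidence is indirect and experience varies between laboratories. Check accumulation in your own line, with and without the inhibitor Ko143.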